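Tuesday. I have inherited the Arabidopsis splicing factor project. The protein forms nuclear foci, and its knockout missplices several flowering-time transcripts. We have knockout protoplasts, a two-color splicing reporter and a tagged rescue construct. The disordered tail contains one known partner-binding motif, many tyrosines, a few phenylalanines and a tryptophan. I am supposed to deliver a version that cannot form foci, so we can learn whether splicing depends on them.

My first thought was to keep the motif and strip out all other aromatics. But keeping TDP43's conserved helix doesn't save its splicing: two tryptophans alongside it contribute to exon skipping while being dispensable for droplets. Swapping just its phenylalanines for serine stops condensation at little cost to splicing. A blanket substitution could likewise break something unrelated here, and I would blame the foci.

So I need the smallest change that works, and I can't assume TDP43's residue choice transfers. Tyrosine is our commonest aromatic outside the motif, so I'll turn those into serines, going further only if condensation survives. The phenylalanines and the tryptophan get their own constructs. Foci with poor splicing would suggest another role.

I'll compare foci at equal nuclear concentration and check purified full-length protein with and without RNA. Then I'll plot each cell's splicing-dependent/constitutive ratio against tag abundance, alongside wild type and tail and RNA-binding deletions. Native transcripts come last, in stable lines near normal expression.

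Rescue without condensation would argue against a requirement. No rescue would settle little.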